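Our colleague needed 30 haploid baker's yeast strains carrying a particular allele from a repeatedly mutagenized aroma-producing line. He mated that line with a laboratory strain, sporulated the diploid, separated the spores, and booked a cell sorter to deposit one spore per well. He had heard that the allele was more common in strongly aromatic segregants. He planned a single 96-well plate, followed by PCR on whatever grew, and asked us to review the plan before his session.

Most people would start as he did, by expecting the allele in half the wells and trusting the sorter to take a fair sample. The sorter may sample spores fairly, but only spores that form cultures reach the PCR. A repeatedly mutagenized parent can carry translocations and damaging mutations, and an allele linked to them can be depleted among survivors. Its association with aroma does not establish its overall frequency either. It could be enriched in the best strains while remaining uncommon.

We recommended the following changes.

1. Treat 1:1 as unverified, given the parent's history.

2. Before the main sort, genotype 50–100 viable segregants from this same diploid, without screening for aroma. The fraction carrying the allele is p, and the whole budget depends on it. Record the share of wells that grow as well. If no pilot is possible, assume a low fraction and store spare spores.

3. For k carriers, expect to genotype k/p cultures. For roughly 95% assurance, find the smallest n for which np − 1.645√(np(1−p)) ≥ k − 0.5. With an illustrative p of 0.25, his 30 carriers need 120 cultures on average and 154 for assurance.

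4. Recalculate at the pilot's lower confidence limit, then divide by the share of wells that grow. A limit of 0.18 calls for 216 cultures. If half the wells grow, that means 432 wells, or five plates.

5. Use the same gates and medium as in the pilot, wait for slow growers, and genotype every culture on each plate used.

6. Run both parents as PCR controls, and compare the final carrier fraction and its binomial interval with the planning value.

We cannot predict the direction or size of any skew from the pedigree, and there may be none. A pilot settles that cheaply enough to justify doing it before the main sort.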